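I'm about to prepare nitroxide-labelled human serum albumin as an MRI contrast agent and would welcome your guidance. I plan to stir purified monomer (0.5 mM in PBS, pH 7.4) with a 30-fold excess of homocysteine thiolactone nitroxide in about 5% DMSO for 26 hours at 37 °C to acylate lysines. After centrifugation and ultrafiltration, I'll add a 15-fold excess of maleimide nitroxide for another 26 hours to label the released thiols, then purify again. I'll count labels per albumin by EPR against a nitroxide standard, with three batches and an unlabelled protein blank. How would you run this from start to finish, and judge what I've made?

I picture one albumin molecule in the first hour. A lysine opens a thiolactone and acquires an exposed thiol, which then waits a day in warm, aerated buffer with DMSO, trace metals and nitroxide, all of which can promote oxidation. It can also attack one of albumin's 17 disulfides, with no oxidant needed. Neighbours are plentiful at about 33 mg/ml, and ultrafiltration crowds them further.

Would enough react to matter? With several new thiols per molecule, roughly one intermolecular link is enough to remove it from the monomer pool, so I expect substantial oligomer formation and disulfide scrambling. By the time maleimide arrives, many thiols will be gone, and it cannot reopen disulfides. EPR would still count radicals on the cross-linked material, while later reduction would threaten the native disulfides.

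I'd therefore cap the thiols as they form. I'd use degassed PBS with about 1 mM EDTA, start the thiolactone, and feed in maleimide from the outset in small portions, omitting the intermediate purification. Maleimide also slowly labels lysines, so I'd keep its standing excess low and include a maleimide-only control. A pilot sampled at about 2, 6 and 26 hours would set the stopping time.

I'd then spin, ultrafilter until the filtrate is EPR-silent, and isolate monomer by size exclusion. I'd judge it by reducing and non-reducing SDS-PAGE, Ellman's assay, intact mass, circular dichroism and double-integrated EPR, using a protein assay that the label doesn't disturb, before measuring relaxivity. The original sequence will probably give an oligomer-rich mixture with fewer second labels than intended, whereas concurrent capping should give much more monomer.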